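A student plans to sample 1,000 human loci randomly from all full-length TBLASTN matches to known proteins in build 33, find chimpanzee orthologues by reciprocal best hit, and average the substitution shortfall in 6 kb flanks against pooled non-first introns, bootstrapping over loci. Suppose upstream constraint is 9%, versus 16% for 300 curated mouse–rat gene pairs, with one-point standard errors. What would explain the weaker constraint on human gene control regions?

A substitution shortfall measures how slowly the sampled flanks evolve relative to introns. It reflects gene regulation only if those flanks adjoin functioning genes. Sequence upstream of a dead gene copy would generally show a shortfall near zero.

TBLASTN detects protein-like sequence whether or not it is expressed, and the human genome contains thousands of processed pseudogenes. Requiring a full-length match can favour them, because they align continuously while real genes are broken into exons. These copies usually insert without the parent promoter, so their flanks are mostly ordinary genomic DNA. Reciprocal best hits will not remove them, since most predate the human–chimpanzee split and have good orthologues. They also contribute no introns, so the pooled reference still looks normal. The curated rodent set largely escapes this contamination.

If real human genes had exactly the rodent constraint of 16%, a sample containing about 44% neutral loci would average 9%. That fraction is plausible for this search. The seven-point gap is about five standard errors, but the bootstrap measures only the precision of the contaminated average.

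Less effective selection in small hominid populations could also lower constraint, but the same result could arise without it. Chimpanzee sequencing error is a weaker candidate, because it would have to approach the true divergence to cause this much dilution.

The likeliest explanation for much of the gap is therefore pseudogene contamination, and these figures do not establish weaker constraint on human control regions. The student should resample curated, transcript-supported genes with intact reading frames, using matching criteria and upstream boundaries in both lineages. Splitting the present sample provides a direct check: retrocopies should lie near zero and real genes well above 9%. Only a gap remaining between comparable functional genes would call for a population-size explanation.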